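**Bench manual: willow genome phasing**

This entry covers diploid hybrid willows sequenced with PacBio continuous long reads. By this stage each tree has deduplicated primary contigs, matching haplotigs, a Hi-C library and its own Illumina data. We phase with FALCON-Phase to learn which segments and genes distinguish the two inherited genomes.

1. Record Merqury completeness, so that later losses are visible.
2. Edit placement to span each haplotig from zero to its full length, keeping its aligned location on the primary. Otherwise unaligned ends, sometimes tens of megabases altogether, are thrown away.
3. Mince, phase, and repeat Merqury on the pooled phases. Missing heterozygous k-mers should stay nearly level. The edit has had little testing, and this verifies retention only.
4. Compare unzip-style haplotigs with the phased primary, because pseudohaplotypes make regions without a haplotig look homozygous.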